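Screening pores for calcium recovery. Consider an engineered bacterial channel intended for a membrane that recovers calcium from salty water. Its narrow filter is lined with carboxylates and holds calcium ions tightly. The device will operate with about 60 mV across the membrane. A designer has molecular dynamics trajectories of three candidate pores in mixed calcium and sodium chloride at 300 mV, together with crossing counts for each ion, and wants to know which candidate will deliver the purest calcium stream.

The usual approach is to rank the candidates by their high-voltage counts, which wrongly assumes that the field speeds both ions in proportion. Where bound calcium excludes sodium, a strong field can undo the exclusion. A pore favoring calcium by tens to one near 100 mV may appear unselective at twice that voltage, so a good design could be rejected.

Instead, simulate every candidate at the operating voltage. Set the input field to E = V/(fLz), where f is the charge-scaling factor and Lz the box height. For 60 mV, f = 0.87 and a 10 nm box, this gives 6.9 mV/nm. Collect events through long replicates, and compare sodium conductance and filter occupancy with and without calcium to confirm the block. Rank the ratios with their counting intervals, treating candidates as unresolved if sodium events are too scarce to separate them.

Keep the 300 mV ratios as a separate series. The collapse is known from few simulated channels, and comparing the two series shows whether it affects these pores.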